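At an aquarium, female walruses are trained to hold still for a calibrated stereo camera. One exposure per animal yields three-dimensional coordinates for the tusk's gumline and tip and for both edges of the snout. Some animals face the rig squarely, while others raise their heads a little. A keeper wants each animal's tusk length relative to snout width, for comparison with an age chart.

A tusk of length L, tilted by θ, spans L cos θ across the view and L sin θ in depth. Ordinary photographs lose the depth component, lowering estimated ages unless one searches frames for a perpendicular view.

These coordinates retain both components, and √(L² cos² θ + L² sin² θ) = L at every angle. One exposure therefore suffices.

Calculate tusk length and snout width from their endpoints as √(Δx² + Δy² + Δz²), divide the first by the second, and read the chart as usual. Head posture requires no extra frames or pooling.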